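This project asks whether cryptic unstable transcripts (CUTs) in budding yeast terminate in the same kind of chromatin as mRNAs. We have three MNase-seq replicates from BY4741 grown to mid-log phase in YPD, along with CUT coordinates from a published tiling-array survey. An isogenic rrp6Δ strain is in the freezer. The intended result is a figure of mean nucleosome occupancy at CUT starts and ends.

Analysis plan

We will first retest every entry for the defining property of a CUT, accumulation without Rrp6. Stable transcripts have depleted 3′ ends, so a misclassified minority could put a dip into the overall mean that true CUTs lack.

1. We will sequence replicated, strand-specific RNA libraries from BY4741 and rrp6Δ in mid-log YPD, normalise coverage per ten million mapped reads, and average replicates.

2. At each nucleotide we will calculate (mutant + 1)/(wild type + 1). Sustained elevation of about twofold or more will confirm an entry.

3. We will also call CUTs afresh from this ratio with a hidden Markov model favouring long runs. We will remove snRNAs, snoRNAs, rRNAs and genotype artefacts, then merge same-strand fragments within 450 bp, adjusting that gap by RT-PCR. Calls under 100 nucleotides or in the lowest third of nonzero mutant coverage will be dropped. A catalogue match will require overlap of at least 25% of either length.

4. We will compare coverage and fold change between confirmed and unconfirmed entries. Good coverage without accumulation will count against membership, although other nucleases may still degrade the RNA. Faint entries will remain undecided.

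5. The decisive figure will show the full, confirmed and unconfirmed sets separately, in unscaled 500 bp windows around each end, alongside protein-coding genes and stable noncoding transcripts.

6. Our description of CUTs will rest on the confirmed set. Features concentrated in unconfirmed entries will not be attributed to the class. Features that persist will be checked against neighbouring genes and MNase bias.

7. We will repeat the analysis at nearby cutoffs, compare boundaries with independently mapped ends, and add a second strain if possible.

Because uncertain ends can blur depletion, a flat profile will be reported as showing no well-defined 3′ depleted region. We will infer no mechanism from these averages.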